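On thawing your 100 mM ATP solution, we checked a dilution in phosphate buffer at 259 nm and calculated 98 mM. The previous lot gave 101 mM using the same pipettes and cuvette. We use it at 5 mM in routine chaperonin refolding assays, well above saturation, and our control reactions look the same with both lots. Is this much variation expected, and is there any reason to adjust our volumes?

Yes, that much variation is expected, and there is no reason to adjust your volumes. Your readings are 2% below and 1% above the nominal concentration, and a large dilution followed by an absorbance reading can easily vary by a few percent, even with the same pipettes and cuvette.

Taken at face value, the new lot gives you 4.9 mM in the assay, against 5.05 mM before. With ATP well above saturation, that will have no measurable effect on refolding, as your matching controls show. Carry on treating the stock as 100 mM.

Two habits are useful as you work through it:

- Keep it in small aliquots at −20 °C or below, and mix each one well after thawing, since freezing can leave concentration gradients in the tube.
- Rely on your control reaction to judge an ageing stock. ADP absorbs just as ATP does at 259 nm, so the reading won't reveal hydrolysis.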